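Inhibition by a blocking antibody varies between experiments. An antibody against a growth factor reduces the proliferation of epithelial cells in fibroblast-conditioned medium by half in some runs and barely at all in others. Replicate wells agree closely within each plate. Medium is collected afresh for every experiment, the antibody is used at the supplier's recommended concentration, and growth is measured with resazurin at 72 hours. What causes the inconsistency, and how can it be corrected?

The likeliest cause is that growth factor concentration varies between batches of conditioned medium, and the antibody is saturated in the richer ones. The supplier's concentration usually applies to a particular dose of recombinant factor. Tight replicates point to differences between runs rather than pipetting.

The possibilities, in order, are these:

1. The antibody is limiting. Measure the factor by ELISA, titrate the antibody against the richest batch, and use a concentration comfortably on the inhibition plateau. Preincubate it with the medium for an hour at 37°C.
2. Other mitogens dominate in some batches. Standardise fibroblast passage, density, medium volume, serum and collection time.
3. The response or readout reaches a ceiling. In a potent batch, even the small fraction of factor left free may drive nearly maximal growth, so dilute the medium until control growth starts to fall. Confluent controls or exhausted resazurin can also hide inhibition, so seed fewer cells, shorten the dye incubation and confirm with nuclear counts.

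To distinguish them, test retained good and poor batches on one plate, neat and in fourfold dilutions, with antibody at one, three and ten times the current dose. Include an isotype control and recombinant factor, matched to the richest batch, with and without antibody. Inhibition restored by extra antibody indicates that it was limiting. Persistent growth despite neutralisation of the recombinant control suggests other mitogens, while identical behaviour between batches implicates the epithelial cells or readout.

For subsequent experiments, pool one large batch, freeze single-use aliquots at −80°C, and use a fixed dilution that gives submaximal growth. Report the neat result too, since the factor may contribute after dilution without being necessary at full strength.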